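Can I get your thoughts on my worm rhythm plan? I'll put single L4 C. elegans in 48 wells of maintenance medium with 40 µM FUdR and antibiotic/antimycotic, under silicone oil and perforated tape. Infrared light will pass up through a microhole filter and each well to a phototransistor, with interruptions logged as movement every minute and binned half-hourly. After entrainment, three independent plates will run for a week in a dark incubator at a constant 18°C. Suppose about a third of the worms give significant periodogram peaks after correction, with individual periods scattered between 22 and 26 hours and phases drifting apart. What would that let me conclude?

My first question is whether the detector could produce these rhythms without a worm moving. Random counts would spread power across frequencies, mostly obscuring rhythms. A daily electrical or temperature disturbance could create peaks, but should hold channels near 24 hours with stable relative phases. Roughly 16 wells per plate drifting apart, on three plates, fit that poorly. A few empty wells would establish the noise floor.

Next I wonder whether anything runs out. One worm occupies a few nanolitres in roughly a hundred microlitres or more of nutrient medium. FUdR prevents progeny, and silicone oil passes oxygen while limiting evaporation, so depletion seems unlikely. Ageing may reduce activity, but that mainly adds a slow trend.

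Then I check the timing. A week gives 336 bins and seven cycles, enough to detect a daily rhythm, though individual periods may be uncertain by roughly an hour. Worms running at 23 and 25 hours would separate by about half a cycle, which is readily visible. Trends and activity bouts can inflate periodogram significance, but have no reason to favour 22–26 hours, so I would detrend and display a broad period range.

I would conclude that about a third of the worms show detectable, endogenous, free-running activity rhythms in the circadian range. The drifting phases support independent internal oscillators, and explain why the plate average would flatten. I would not call the remaining worms clockless, since weak rhythms could be missed. Establishing a full circadian clock would additionally require temperature compensation and evidence that the entraining cycle sets the phase.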